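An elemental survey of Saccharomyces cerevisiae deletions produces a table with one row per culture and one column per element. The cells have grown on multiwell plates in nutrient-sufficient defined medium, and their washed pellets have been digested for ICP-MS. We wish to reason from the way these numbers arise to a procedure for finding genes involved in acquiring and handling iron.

Each reading is approximately biomass × content per unit biomass × a plate factor, plus noise. Content includes both internal and wall-bound material.

Cells regulate essential elements, and ample medium offers alternative routes of entry. Losing high-affinity iron uptake therefore need not significantly change Fe, Cu, Co, Mn or Zn. An unneeded element may vary more freely, and molybdenum can rise when iron or copper supply fails. The reason is unknown, though extra fermentation might acidify the medium and favor molybdate adsorption to walls. Under other conditions, Fe or Cu does fall. The selection must consequently accept any of three signals: high Mo, low Fe or low Cu.

1. Because the Mo-only profile is thinly supported, establish it locally. Verify quantifiable cellular Mo and its rise in FET3, FTR1 and CTR1 deletions and iron-limited wild type, using your medium, harvest and washes. Examine their Fe and Cu too. Transfer to buffered or iron-poor media, or Mo-using organisms, cannot be assumed.

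2. Because noise hides modest shifts, grow four cultures per strain. Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, with Co and Cd if supplied.

3. Divide out biomass and plate factors, then form Z = (strain value − reference median) / robust standard deviation. Start at 3.5 for Mo and −3.5 for Fe or Cu, refining against control recovery and false discovery rate.

4. Because several defects raise Mo, consult the other columns. Mo alone, or with low Fe or Cu, points first to iron uptake, iron handling or copper supply. Low K and Mn favor the main alternative, mitochondrial dysfunction. Low Mg, P and Co favor a vacuolar ATPase defect.

5. Because some mitochondrial and transcription mutants also raise Mo alone, confirm physiologically before studying molybdate or sulfate transport. Assay growth under chelation, iron-regulon induction, rescue of growth and Mo by iron or copper, glycerol growth with and without supplements, and spent-medium pH.

The inference does not reverse, since many iron-related deletions leave Mo normal.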